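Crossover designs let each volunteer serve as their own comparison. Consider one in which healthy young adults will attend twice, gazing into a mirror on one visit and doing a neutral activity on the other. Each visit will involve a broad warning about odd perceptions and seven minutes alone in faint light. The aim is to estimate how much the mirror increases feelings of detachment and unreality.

The usual first choice for the neutral visit is a nature video. Yet in these conditions it raises depersonalization/derealization in average and high trait dissociators, and absorption at every trait level. Pairing visits removes stable differences between people, but the video's effect is still subtracted from the mirror's. Reading a factual article causes no detectable rise in depersonalization/derealization, though it does deepen absorption in average and high dissociators. Fill the neutral visit with reading, matched for room, light and time, and measure both states separately before and after each activity.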